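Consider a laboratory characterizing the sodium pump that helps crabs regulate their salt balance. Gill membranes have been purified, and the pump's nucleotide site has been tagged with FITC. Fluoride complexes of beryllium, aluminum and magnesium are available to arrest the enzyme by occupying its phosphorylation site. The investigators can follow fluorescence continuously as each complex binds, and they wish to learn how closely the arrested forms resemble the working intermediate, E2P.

A fluorescent label reports conformation only when the reagents leave the dye itself alone. Aluminum fluoride can violate this condition. Its strong, apparently nonspecific quenching of FITC can dwarf conformational signals of several percent, so a simple ranking of the three complexes may suggest a state that does not exist.

The customary controls are blind to this error. Untagged membranes test for background light, and fluoride-free samples test the metal salt. Neither contains both the fluorophore and the complex. The aluminum state should therefore be examined structurally or by radioligand binding, and the optical comparison should proceed as follows.

1. Prepare three stirred cuvettes with about 7 µg/mL tagged membranes in potassium-free buffer containing 1 mM MgCl₂ at pH 7.0. The mammalian assay uses 37 °C, which may need lowering for crab enzyme.
2. Establish baselines at 515 nm, with excitation at 495 nm.
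3. Generate true E2P in the first using 5 mM MgCl₂ and 5 mM phosphate.
4. Supply 1 mM BeSO₄ with 4 mM NaF to the second, and 5 mM MgCl₂ with 10 mM NaF to the third. Record for seven half-times or longer.
5. Remove the effects of dilution and drift, and evaluate 100 × (plateau − baseline)/baseline. A response like that of phosphate in sign and amplitude suggests similar surroundings for the dye, but does not reveal whether the ion pathway is open.
6. Check that optical half-times lie within about a factor of two of those for phosphorylation or inhibition. Tagged enzyme cannot bind ATP normally, so use p-nitrophenyl phosphate as substrate. Inhibition alone validates nothing, since aluminum fluoride inhibits even while quenching.

This guidance rests on gastric H⁺,K⁺-ATPase, and the quenching chemistry is unresolved. For a new pump, expose free dye and denatured tagged membranes to each complete mixture, monitoring pH because acidity also weakens fluorescein emission. Aluminum fluoride is acceptable only if neither responds at a fully inhibitory concentration. Its effect cannot safely be subtracted, since attachment may change the dye's sensitivity.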